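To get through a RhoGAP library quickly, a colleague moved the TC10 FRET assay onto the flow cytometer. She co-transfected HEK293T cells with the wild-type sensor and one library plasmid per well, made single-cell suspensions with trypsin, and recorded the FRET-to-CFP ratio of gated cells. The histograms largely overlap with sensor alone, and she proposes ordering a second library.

Repeat the first library on attached cells, using ratio imaging or a bottom-reading plate reader. Trypsinizing can itself take TC10 from almost fully active to baseline, and counting more events cannot reveal a drop that has no room to occur. Include both mutant sensors and p50RhoGAP. Accept negatives only if p50RhoGAP lowers the ratio R and sensor alone scores near one on (R − R_inactive)/(R_active − R_inactive). Keep the cytometer workflow for a GEF library, where the low starting signal helps.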